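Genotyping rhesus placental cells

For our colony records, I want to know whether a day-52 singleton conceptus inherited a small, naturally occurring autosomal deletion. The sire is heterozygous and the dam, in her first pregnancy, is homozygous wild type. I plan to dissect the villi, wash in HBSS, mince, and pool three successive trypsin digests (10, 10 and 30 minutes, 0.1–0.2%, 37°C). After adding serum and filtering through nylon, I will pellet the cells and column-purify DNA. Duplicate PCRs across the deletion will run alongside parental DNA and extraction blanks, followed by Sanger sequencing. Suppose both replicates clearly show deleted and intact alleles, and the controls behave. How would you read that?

The PCR detects alleles from every cell in the pellet, and trypsin-digested villi can include maternal blood and decidual cells despite washing. Nylon filtration will not remove them. What matters is which allele those cells could contribute. The dam is homozygous wild type, so she can supply the intact product but not the deleted one. A conceptus that had not inherited the deletion would give only the intact product, however heavy the maternal contamination.

Other sources of the deleted allele are hard to sustain. Cells retained from an earlier conceptus are excluded by this being a first pregnancy, and residual sperm are not a credible source in washed villi at day 52. An unnoticed, vanished twin is remote in a rhesus singleton pregnancy. Carryover of sire DNA or amplicon could affect both replicates, but clear products alongside clean extraction blanks and a negative dam make that unlikely. A PCR artefact should not reproduce the sire's exact junction, which the planned sequencing will check.

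The intact product is less informative, since some of it may be maternal, and band ratios cannot establish allele dosage. However, the conceptus should receive an intact copy from the dam in any case, so heterozygosity follows from the pedigree. An exception would require something rare, such as paternal uniparental disomy. Confined placental mosaicism is also a weak concern, because an inherited deletion is present from fertilization, before placenta and embryo separate.

With the junction matching the sire's, the conceptus can be recorded with high confidence as a heterozygous carrier of the paternal deletion. Maternal cells pose very little risk to that call, and the work should go ahead as planned.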